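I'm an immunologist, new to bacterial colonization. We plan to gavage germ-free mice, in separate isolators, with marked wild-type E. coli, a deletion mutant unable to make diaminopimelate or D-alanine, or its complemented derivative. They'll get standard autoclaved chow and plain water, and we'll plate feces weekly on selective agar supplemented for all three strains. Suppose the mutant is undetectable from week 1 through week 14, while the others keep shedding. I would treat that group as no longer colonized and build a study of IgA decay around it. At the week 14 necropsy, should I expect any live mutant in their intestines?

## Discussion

What does this mutant need to survive? It needs both diaminopimelate and D-alanine to build its wall. Cells that try to grow without them lyse. The gut continually flushes out cells that do not divide, so staying for fourteen weeks would almost certainly require growth.

Could the gut supply both compounds? In an ordinary mouse, I would consider feeding by other bacteria. These mice have none, and separate isolators keep out the two control strains. Mice do not make diaminopimelate. Could the chow help? It may carry traces from dead bacteria, but I doubt they could meet both needs. If they supported a population, I would expect it to appear in feces.

Could the mutant escape genetically? Deletions do not simply revert. Bypassing one requirement would leave the other, and there is no donor for the missing genes. An escaped strain would also have an empty gut to fill. It should reach high numbers and grow on your plates.

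Might the plates be missing live cells? That would worry me with unsupplemented agar, but yours supplies what the mutant needs. The shedding controls also show that sampling works and that the mice can be colonized.

What about a hidden reservoir? Cells without walls are osmotically fragile, and I see little to sustain them here for months. A population growing in mucus or the cecum should shed at least occasionally. With no competitors, E. coli is usually easy to find. Fourteen negative weekly samples make a silent population very unlikely.

Does clearance fit your immunology? Yes. IgA can outlast the bacteria through long-lived plasma cells, so a lingering titer would not itself imply colonization.

I would expect no live mutant in the intestines at week 14, and I am quite confident of that. Treat the group as no longer colonized and go ahead with the IgA decay study as planned.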